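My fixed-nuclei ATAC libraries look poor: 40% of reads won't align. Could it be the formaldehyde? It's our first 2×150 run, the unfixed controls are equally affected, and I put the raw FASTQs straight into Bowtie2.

It's almost certainly adapter read-through, and the equally affected unfixed controls argue against formaldehyde. Many ATAC inserts are shorter than 150 bp, so the reads run into Nextera adapter, which Bowtie2's default end-to-end mode can't clip. You should be able to rescue the data you have.

- Confirm with FastQC, where Nextera adapter content should climb along the read.
- Trim with Trim Galore using `--paired --nextera`, or use fastp with `--detect_adapter_for_pe`. Keep reads down to about 20 bp.
- Realign with `--very-sensitive -X 2000 --dovetail`. This allows longer fragments than the default 500 bp limit and accepts mates that extend past each other.

Try a million pairs first. I'd expect alignment to rise to around 90% or better. Bowtie2's `--local` mode is a quick alternative because it soft-clips adapters, though I'd trim for the final analysis.

If alignment stays low, inspect the unmapped reads. Very short inserts after trimming suggest adapter or primer dimers, which call for another bead cleanup. Poly-G tails from two-colour instruments can be removed with fastp. Otherwise, BLAST a few dozen reads to look for contamination, particularly mycoplasma if these are cultured cells.

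Redo your QC and peak calling afterwards, because the reads you lost were mostly the short, nucleosome-free fragments you most want. For future runs, 2×50 is usually plenty.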